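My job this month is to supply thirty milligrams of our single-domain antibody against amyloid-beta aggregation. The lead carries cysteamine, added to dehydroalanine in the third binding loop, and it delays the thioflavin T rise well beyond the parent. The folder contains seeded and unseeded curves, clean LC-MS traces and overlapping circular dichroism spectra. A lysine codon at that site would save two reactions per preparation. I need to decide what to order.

I'll order reagents for the chemical route, assuming for now that lysine loses the extra inhibition. The lead is a D/L mixture, possibly with an altered loop, and those spectra cannot show that an expressed L protein is equivalent. How often this matters is unknown. One plate should therefore hold dilutions of parent, lead, lysine variant and lysine variant put through both reactions. I'll fit unseeded curves for the combined nucleation and elongation constants, then isolate elongation with about 30% seeds. Only matching dose dependence and mechanism would justify switching.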